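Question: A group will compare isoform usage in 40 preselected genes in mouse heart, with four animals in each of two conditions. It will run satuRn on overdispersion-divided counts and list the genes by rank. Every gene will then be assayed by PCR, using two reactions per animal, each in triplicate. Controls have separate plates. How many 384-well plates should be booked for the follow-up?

Model answer: Bench work follows a ranking made from input adjusted for another model. Such a mismatch can misdirect resources when rank decides what gets tested.

Division helps edgeR's usage test but can raise false hits in satuRn's list, possibly by distorting isoform shares. SatuRn also detects little with four replicates. A group choosing candidates would therefore give it raw counts, or prefer diffSplice on divided counts, checking against known switches because labs report mixed results.

Here, however, all 40 genes proceed. Even a reversed ranking with no significant hits would leave the workload identical, so the booking needs no reanalysis or allowance. Multiply 40 genes by eight animals, two reactions and three repeats to obtain 1,920 wells, and book five plates.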